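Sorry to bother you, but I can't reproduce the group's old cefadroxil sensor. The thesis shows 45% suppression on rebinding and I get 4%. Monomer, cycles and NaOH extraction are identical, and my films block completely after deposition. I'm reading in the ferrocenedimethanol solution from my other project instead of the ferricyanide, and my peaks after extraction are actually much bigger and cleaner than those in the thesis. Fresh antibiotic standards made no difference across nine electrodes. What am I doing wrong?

The probe swap is very probably the cause, so go back to ferricyanide. Rebinding only shows if the extracted film still hinders the probe. A thin film can block everything after deposition, yet barely hinder ferrocenedimethanol once extracted, whether or not the sites are occupied. Ferricyanide stays hindered, probably because it must get closer to the electrode to react and is repelled by any negative charge on the film. That would explain both your bigger peaks and your weak suppression.

Make it fresh, matching the thesis's concentration, electrolyte, pH and scan settings. If details are missing, 5 mM in 0.1 M KCl or 10 mM in pH 7.4 phosphate buffer is a usual starting point. Keep the pH consistent, since cefadroxil's charge changes around neutrality.

To confirm, split some freshly extracted electrodes between the two probes. Get a stable baseline, incubate in the standard that gave 45%, rinse briefly and read again, with a buffer blank and a non-imprinted control alongside. Expect smaller, less tidy ferricyanide peaks, clearly below the bare current, with the suppression restored. Use new films rather than your nine, since re-extracted ones can respond erratically.

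If suppression stays low, let the ferricyanide baseline guide you:

- If it is still much larger than in the thesis, the NaOH may be loosening the film. A non-imprinted film that opens up nearly as much would support this, and shorter or more dilute extraction should help.
- If it is much smaller, template may remain, so extract with fresh NaOH in short steps until the peak levels off, as prolonged soaking can reduce rebinding.
- If it matches, check the rebinding pH, incubation time and rinse. The original lab notebook may have details that the thesis left out.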